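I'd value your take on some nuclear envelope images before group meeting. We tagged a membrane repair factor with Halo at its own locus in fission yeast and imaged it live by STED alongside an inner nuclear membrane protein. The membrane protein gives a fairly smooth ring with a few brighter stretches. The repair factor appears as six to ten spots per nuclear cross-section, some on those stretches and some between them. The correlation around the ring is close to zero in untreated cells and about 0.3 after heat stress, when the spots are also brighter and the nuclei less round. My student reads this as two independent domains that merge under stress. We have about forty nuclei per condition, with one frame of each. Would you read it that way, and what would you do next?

Not yet. Near-zero correlation doesn't establish independence, and single frames can't show merging. My best bet is that brighter spots and altered shape explain much of the rise. I'd consider these causes in order:

1. The signal has improved. Halo labels only some molecules and STED collects few photons, so a scarce factor's profile can largely reflect chance detection. That noise pulls correlation towards zero, so brighter spots can reveal an unchanged relationship. Randomly thin the stressed images' photon counts to untreated levels, matching background too, and recalculate. This tests photon noise, but not incomplete labelling.

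2. The envelope has deformed. Folds and tilted membrane brighten both channels together, especially as 2D STED leaves axial resolution at 500 nm or more. Trace the actual contour, compare nuclei of similar roundness, and try a general membrane marker as a control.

3. One shared site dominates. Several inner membrane proteins, including Lem2, concentrate at the spindle pole body. Try omitting the brightest spot, then confirm with a marker such as Sid4.

4. The factor really is recruited to those stretches. This is plausible, but it could reflect new binding without any domains merging.

Before group meeting, I'd do the photon thinning and measure membrane protein intensity under each spot. Compare that with the same ring after rotating one channel by random offsets, which gives each nucleus its own chance baseline. Plot individual nuclei, grouped by culture. Forty is a reasonable start, but you want three independent cultures.

Next, tag the factor with GFP and record it confocally, keeping Halo and STED for the membrane protein. This limits the correlation to about 250 nm resolution but may give a more reliable profile, so pilot it in untreated cells. Keep your current strain for locating spots.

Then follow the same cells through heat stress and recovery by gentle confocal imaging, starting with small stacks every 30 to 60 seconds and faster bursts if spots turn over quickly. Merging predicts that existing spots and stretches move together, whereas recruitment predicts spots appearing or brightening in place. If bleaching defeats this, take snapshots of fresh cells at 0, 5, 15 and 30 minutes. Label before heating, and include a heated, untagged strain with dye.

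For the slide, I'd say "Repair foci brighten after heat stress and correlate modestly with the membrane protein, with brightness, labelling and shape controls pending."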